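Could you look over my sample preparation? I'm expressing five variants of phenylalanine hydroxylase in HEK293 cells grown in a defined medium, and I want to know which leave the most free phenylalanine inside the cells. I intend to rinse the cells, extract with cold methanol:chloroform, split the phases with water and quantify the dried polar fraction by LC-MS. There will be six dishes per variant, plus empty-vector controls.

Rinse the cells quickly and thoroughly in the cold, then extract just as you propose. Your medium contains phenylalanine, so any carried over will be counted as intracellular.

Unbuffered methanol:chloroform does overestimate phenylalanine in leaves that accumulate its precursor, arogenate. About half of that compound converts to phenylalanine during preparation, which is why such samples need a pH 10 phase separation and an alkaline resuspension. HEK293 cells, however, are human. They lack the pathway that makes arogenate, and expressing phenylalanine hydroxylase doesn't supply it. There is no arogenate pool here to protect, so neither the buffer nor a comparison of the two preparations would gain you anything.

Put your internal standard in the extraction solvent, treat every dish with the same timing and include an extraction blank. Identify phenylalanine by the retention time of an authentic standard, quantify it against a calibration curve and normalise to cell number or protein. Then compare each variant with the empty vector. Go ahead with water for the phase separation.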